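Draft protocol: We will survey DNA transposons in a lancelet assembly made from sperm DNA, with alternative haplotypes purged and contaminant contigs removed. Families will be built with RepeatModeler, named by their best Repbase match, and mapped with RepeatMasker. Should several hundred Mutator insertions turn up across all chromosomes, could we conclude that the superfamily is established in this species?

Comments: Foreign DNA is the usual objection, but the clean source and contaminant screen answer it. My concern is that the families are discovered afresh while their identities are borrowed. A borrowed identity brings along any error in its source, and abundant matches merely repeat it.

Your several hundred insertions could thus rest on one Repbase name, creating a false presence. Repbase's zebrafish Mutator entries lack transposase support, as do earlier lancelet reports. Your families may be different, but this result alone would show only a dispersed repeat. Before calling it Mutator, confirm that it has the Mutator catalytic domain:

1. Translate each contributing consensus in six frames.
2. Compare the translations with trusted Mutator, hAT and P transposases, excluding the entries in question.
3. Profile-align candidates to a curated DDE domain alignment, and inspect the three catalytic residues and neighbouring blocks.
4. Confirm that known, divergent Mutator elements withheld from your references pass.
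5. Count validated families only. If there are none, write "none confirmed" and footnote the raw total, without claiming absence.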